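A biochemist would naturally assume that a protease probe marks only what its reactive group attacks. Yet some fluorescent probes label serum albumin strongly even without that group, for reasons still unclear. Comparing probe with no probe therefore overstates protease activity, and it takes a disabled probe to show this.

In general, subtracting an untreated sample leaves everything that the treatment does, intended or otherwise.

**Exercise**

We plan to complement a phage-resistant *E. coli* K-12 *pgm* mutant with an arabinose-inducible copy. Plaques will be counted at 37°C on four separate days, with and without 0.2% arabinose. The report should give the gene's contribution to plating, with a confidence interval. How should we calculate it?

**Solution**

The induced-to-uninduced ratio is like total probe fluorescence: it includes any side action of the reagent. Should the sugar ease the defect, that ratio would overstate the gene's contribution, however narrow its interval.

In an *Erwinia amylovora pgm* mutant, arabinose alone brings back infection by some phages, though no bypass is apparent and bulk exopolysaccharide doesn't recover. Whether *E. coli* does likewise needs testing. Each day, include wild type and the empty-vector mutant on both media. Take the log ratio of complemented to empty-vector titers on arabinose, and calculate the interval across days. If the empty vector gives no plaques, use the detection limit and report a lower bound. If it is fully sensitive, change to a non-sugar inducer.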